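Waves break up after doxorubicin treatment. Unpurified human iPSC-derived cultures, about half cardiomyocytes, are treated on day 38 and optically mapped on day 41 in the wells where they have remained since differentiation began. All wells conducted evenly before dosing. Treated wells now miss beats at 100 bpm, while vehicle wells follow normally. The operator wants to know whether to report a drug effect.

These cultures have stayed in their original wells throughout. Similar wave breaks can arise when unpurified cardiomyocytes are dissociated after roughly day 20 and fail to rebuild a connected sheet. Here nothing was dissociated, so that explanation does not apply, and recording on day 41 does not introduce it.

Proceed with the normal analysis. Calculate each well's change from baseline in conduction velocity and maximum capture rate, then compare treated wells with vehicle wells. If the difference repeats across differentiations, report it as an effect of doxorubicin. Leave the culture schedule unchanged.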